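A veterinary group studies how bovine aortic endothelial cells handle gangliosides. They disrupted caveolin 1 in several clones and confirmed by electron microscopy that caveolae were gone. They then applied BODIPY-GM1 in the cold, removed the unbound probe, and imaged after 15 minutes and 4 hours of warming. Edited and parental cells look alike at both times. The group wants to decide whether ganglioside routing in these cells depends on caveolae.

The probe was removed before warming, so even the 4-hour sample received only one small dose.

Write the available lipid as Q = B + J × t, where B is the amount bound initially, J is the average entry rate from the medium, and t is time. After washing, J is zero, so Q never exceeds B. Caveolae are a slow, minor route, and other pathways probably dominate early images. In mouse fibroblasts, missorting emerges after hours of excess, which calls for keeping J above zero.

1. Begin with 5 µM BODIPY-GM1 complexed to albumin, continuously present for 3 hours at 37 °C.
2. Rinse, then allow 1 hour at 37 °C in probe-free medium, including 20 nM LysoTracker Deep Red toward the end.
3. In live images, subtract background and divide each cell's BODIPY signal within the LysoTracker mask by its total. Displace one channel by more than a punctum's width to find the overlap expected by chance.
4. Quantify overall retention by flow cytometry.
5. Keep ice-only and 15-minute samples as controls that should agree between genotypes.
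6. Since Q depends on both supply and duration, vary concentration at a fixed time, then time at a fixed concentration. The minimum effective exposure is unknown.

Missorting would appear as greater retention, bright lysosomal puncta, and loss of a Golgi-like pool in edited cells. Confirm that pool's identity with a marker. Thin-layer chromatography of the probe and a cathepsin substrate should show comparable metabolism and lysosomal function. Also look for inclusions by electron microscopy after 3 hours in 5 µM unlabeled GM1 with 0.2% albumin, to rule out the fluorophore.

Laboratories have reported mixed results, and bovine endothelium may behave differently, so test several clones and ideally re-express caveolin 1. Any difference describes lipid excess in culture and may not apply in cattle.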